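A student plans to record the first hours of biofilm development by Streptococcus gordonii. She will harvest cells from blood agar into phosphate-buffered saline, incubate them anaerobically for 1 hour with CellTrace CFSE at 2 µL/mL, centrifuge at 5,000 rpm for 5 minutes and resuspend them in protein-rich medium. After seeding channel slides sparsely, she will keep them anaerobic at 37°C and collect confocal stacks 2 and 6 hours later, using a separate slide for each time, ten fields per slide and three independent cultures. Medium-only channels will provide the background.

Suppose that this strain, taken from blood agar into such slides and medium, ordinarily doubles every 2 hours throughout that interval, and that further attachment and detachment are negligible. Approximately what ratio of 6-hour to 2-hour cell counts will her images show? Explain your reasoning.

The four hours between images allow two doublings, so with negligible attachment and detachment, the true population increases fourfold. The question is whether the images will capture those cells.

The main concern is dye dilution. CFSE binds covalently to cellular proteins and is shared between daughters, so each cell will carry about half its starting label at 2 hours and an eighth at 6 hours. Counts would suffer if the cells at 2 hours were less than about four times brighter than the detection limit. Labelling in protein-free buffer should give a comfortable margin, and three divisions is well within the dye's usual range. Its fluorescence does not require oxygen, and separate slides prevent bleaching from carrying over between times.

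Streptococci also grow in chains, so counting each connected fluorescent object as one cell would underestimate growth. With sparse seeding and only three divisions, however, the groups should remain small enough to count individual cocci in high-resolution stacks.

Her images should show a 6-hour to 2-hour count ratio of approximately 4:1, with the later cells each roughly a quarter as bright.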